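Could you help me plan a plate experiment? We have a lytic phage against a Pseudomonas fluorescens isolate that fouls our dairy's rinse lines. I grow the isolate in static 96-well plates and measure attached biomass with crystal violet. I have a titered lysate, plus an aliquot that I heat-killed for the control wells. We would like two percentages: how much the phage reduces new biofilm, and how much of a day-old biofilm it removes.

The most important change is to add wells given plain medium and make them your denominator. Heat-killed stock can itself increase biofilm, so dividing by it can exaggerate removal and conceal stimulation by live phage. If it raised staining by a quarter, a phage that did nothing would seem to remove a fifth. Findings differ between labs, so this plan tests whether it happens with your isolate.

1. Seed wells with 200 µL of culture at an OD600 of 0.15, leaving some with sterile medium as blanks.
2. For every addition time, set up three groups. Give P 10 µL of live stock containing about 10^6 PFU, give H 10 µL of identically diluted heated stock, and give U 10 µL of plain medium.
3. For new biofilm, dose separate wells at 0, 3, and 6 hours, and stain at 24 hours.
4. For removal, dose 24-hour biofilms and stain separate sets at intervals over the next 24 hours. Keep the last time point, because loss may be slow.
5. Always read OD600 before staining.
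6. Within each independent experiment, take blank-corrected means. Report 100 × (P − U) / U for live stock and 100 × (H − U) / U for heated stock. Negative values mean less biofilm.
7. Calculate H/U, the factor by which your planned control would have divided the fold change. The two baselines are interchangeable only if it is near one.

Comparing P with H tells you whether heating alters the stock's effect, but does not cleanly isolate infection. Comparing P with U measures the whole lysate, so include purified phage or phage-free lysate if you need to distinguish particles from debris.

Finally, darker wells after early dosing need not mean that infection failed. See whether OD600 fell, and use microscopy to look for dead cells and extracellular DNA, which may encourage attachment.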